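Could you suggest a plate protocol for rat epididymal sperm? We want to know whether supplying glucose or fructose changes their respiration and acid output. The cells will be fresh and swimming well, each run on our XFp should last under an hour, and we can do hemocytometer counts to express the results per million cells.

Anchoring the cells may be needless work. Mouse sperm, specifically B6D2F1, give stable rates while swimming freely at roughly 8 × 10⁶ per 200 µl, and the oxygen used in each reading is fully restored before the next. Whether rat sperm behave likewise is open, so begin with a pilot at that density.

Use Tyrode's with NaCl substituted for bicarbonate and HEPES. Record eight untreated cycles of two minutes' mixing, one minute's waiting and three minutes' measuring, then add 1 µM rotenone plus 1 µM antimycin A. Longer mixing or a lighter load is worth trying if oxygen doesn't return completely.

The instrument reads a 2 µl chamber, so total cells per well is the wrong divisor. Count a mixed 10 µl sample afterwards and calculate rate per million = 10⁶ × rate / (sperm per µl × 2 µl). Uniform dispersion is only assumed, so inspect for deposits before that final mixing. Different settling in the two sugars could mimic different metabolism.

Skip attachment if raw oxygen fully recovers each cycle, both rates stay level from cycle three and the inhibitors reduce oxygen consumption.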